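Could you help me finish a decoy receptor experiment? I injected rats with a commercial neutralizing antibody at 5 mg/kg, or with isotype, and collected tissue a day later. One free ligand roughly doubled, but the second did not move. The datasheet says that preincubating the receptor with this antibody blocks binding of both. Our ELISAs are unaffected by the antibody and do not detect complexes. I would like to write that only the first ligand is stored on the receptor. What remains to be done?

Find out whether your antibody removes the second ligand once it is already bound. The datasheet shows that it protects empty receptor, and your ELISA controls say nothing about release. A substantial store that stayed attached would give the same flat result.

Here is what I would run.

1. Coat and block a receptor plate, then load each ligand in its own wells at 2 ng/ml for two hours at room temperature.
2. Maintain that ligand concentration for another six hours, alone, with isotype, or with antibody at doses surrounding your estimated tissue level.
3. Wash and develop with biotinylated anti-ligand antibody and streptavidin-HRP, staying below saturation.
4. Subtract blanks and take 1 − (antibody signal / isotype signal) as the fraction released.

If both come off, write that the second has either a small store or fast clearance. If only the first comes off, drop "only" from your claim and measure the second ligand's complexes or knock down the receptor. There is little evidence on how often antibodies behave this selectively, which is why yours needs its own test.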